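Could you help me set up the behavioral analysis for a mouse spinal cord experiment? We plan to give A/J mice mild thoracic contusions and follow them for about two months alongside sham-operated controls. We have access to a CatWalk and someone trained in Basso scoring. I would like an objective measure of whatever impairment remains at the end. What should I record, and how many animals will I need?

The usual choice is regularity index plus print position, but A/J mice look impaired on both before you injure them. Expect sham regularity near 50%. A mild contusion may add nothing detectable, which could be mistaken for recovery.

Make girdle support your primary outcome instead. It is 100 × time standing on just the two forepaws or just the two hindpaws / total time analyzed. Use four-paw support as secondary. Both can register shifted weight despite untidy stepping.

1. Run a small sham-versus-injury pilot at your endpoint. This advice rests on thin evidence from young adult males, so check that these measures separate your groups.
2. Allow about 16 × (SD/difference)² mice per group, using pilot estimates, for 80% power at two-sided α = 0.05.
3. Stay near 35 kdyn. You need plantar stepping, which A/J mice seldom regain after 60 kdyn.
4. Average three or more uninterrupted crossings per animal, and test against your own shams for a shift in either direction.
5. Check that differences survive speed adjustment. If Basso scores remain low while gait seems unaffected, suspect the readout.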